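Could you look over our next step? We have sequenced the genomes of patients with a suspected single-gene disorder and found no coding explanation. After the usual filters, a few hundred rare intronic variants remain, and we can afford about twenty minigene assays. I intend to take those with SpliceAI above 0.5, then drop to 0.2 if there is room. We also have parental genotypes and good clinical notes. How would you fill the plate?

Set some wells aside before you apply either threshold. Variants that destroy branchpoints often get modest scores, and some get zero, so no lower threshold will catch them all.

Go back to your full filtered set and annotate it with BPHunter, including predicted as well as experimentally mapped sites. Take substitutions and deletions affecting a branchpoint or the two bases before it on the transcribed strand, provided they reach 3 out of 10. Start with complete motif losses and hits at the branchpoint or −2, especially where the intron has no other branchpoint. Don't penalize weak conservation.

Next, list anything that makes a new acceptor dinucleotide between the branchpoint and the normal acceptor, regardless of its strength.

Let your family data and clinical notes decide how many wells each group deserves, and use SpliceAI only to fill the remainder. Try published variants of both types through the pipeline first, since its sensitivity is uncertain. Make sure your constructs can show both exon skipping and intron retention, and be prepared for many normal results.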